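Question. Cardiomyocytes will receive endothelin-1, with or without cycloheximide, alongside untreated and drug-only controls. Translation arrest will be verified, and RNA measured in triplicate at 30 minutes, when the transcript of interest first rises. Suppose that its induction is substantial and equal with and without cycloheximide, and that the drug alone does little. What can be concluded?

Model answer. A verdict drawn from one time point invites the objection that an earlier difference has been erased. That requires an earlier response, followed by time for compensation. It applies to transcripts measured only at 2 h, some of which are inhibited by 20–80% at 1 h and then recover, probably through stress signalling and loss of feedback repressors. These are probably second phase, however little the drug does alone.

Here the harvest coincides with the onset of induction, so there is no earlier rise whose suppression could have been hidden. The ordinary reading holds. Subtract the untreated baseline from both stimulated values and compare them on a linear scale. Inhibition is below the working cutoff of 20% while translation is blocked, so report an immediate early response.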